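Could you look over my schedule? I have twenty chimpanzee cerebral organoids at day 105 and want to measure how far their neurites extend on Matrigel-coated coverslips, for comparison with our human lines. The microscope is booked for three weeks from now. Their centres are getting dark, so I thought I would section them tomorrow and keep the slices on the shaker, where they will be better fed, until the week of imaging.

Slicing ahead limits necrosis, but even a few days of floating can leave slices unable to grip coated glass. Keep your organoids whole until five days before imaging. Then cut them, allow only 1–3 hours of incubator recovery, and plate that same day. Accept the dark centres, since dead tissue tends to fall out and leave a living ring that attaches and sprouts. The evidence is qualitative and may not transfer to chimpanzee tissue, so compare fresh and held slices from one batch before relying on any delay.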